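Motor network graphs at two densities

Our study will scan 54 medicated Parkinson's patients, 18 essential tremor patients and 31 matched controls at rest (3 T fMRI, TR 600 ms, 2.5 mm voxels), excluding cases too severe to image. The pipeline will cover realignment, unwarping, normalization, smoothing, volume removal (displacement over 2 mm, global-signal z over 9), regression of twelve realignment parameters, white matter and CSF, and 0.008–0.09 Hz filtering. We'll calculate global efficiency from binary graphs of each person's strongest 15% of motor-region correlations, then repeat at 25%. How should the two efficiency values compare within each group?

Let's draw one person's graph at 15%, then add edges until we reach 25%. Both graphs come from the same ranked correlations, so every original edge stays. Global efficiency averages the inverse shortest-path length over all node pairs, and adding edges cannot lengthen any shortest path. The newly linked tenth of all pairs each go from contributing at most one half to contributing one, so we gain at least about 0.05, allowing for rounding of edge counts.

Could fragmentation at 15% upset this? A small motor network may well have isolated nodes, but disconnected pairs contribute zero under the standard definition, so connecting them only increases efficiency. Could residual tremor-related motion matter? It can change which edges rank highest, affecting comparisons between groups, but each person's sparser graph remains nested within the denser one.

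We should therefore find higher global efficiency at 25% in every participant, and hence in the Parkinson's, essential tremor and control groups alike. The rise will be at least about 0.05 and probably larger as indirect paths shorten too. Its direction follows from the thresholding itself and says nothing about disease.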